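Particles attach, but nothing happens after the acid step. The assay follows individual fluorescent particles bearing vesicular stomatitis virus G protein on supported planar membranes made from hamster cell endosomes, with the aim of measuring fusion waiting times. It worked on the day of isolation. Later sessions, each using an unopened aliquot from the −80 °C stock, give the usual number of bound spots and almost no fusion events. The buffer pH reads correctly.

The likely cause is freezing of the endosomes. Thawed vesicles can retain what particles need for attachment while failing to assemble into a bilayer that permits fusion. Because docking looks healthy, the particles or the buffer tend to get the blame. Single-use aliquots offer no protection, since one freeze may be enough. The remedy is a new preparation stored at 4 °C.

1. Inspect a failed membrane. Loss of the smooth appearance it had on the first day supports the diagnosis. Set aside the kinetic data from these sessions.
2. Reserve refrigerator space before isolating again, and tell everyone who handles the endosomes that they must stay unfrozen. This step matters most, as detecting the damage later does not undo it.
3. Fit the measurements into two weeks, forming membranes from the refrigerated suspension as you need them. Do not assume that finished membranes keep equally well. Plan further isolations for longer work and for biological replicates.
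4. While the batch is fresh, confirm that the membrane is smooth and record baseline efficiency as fused particles divided by docked particles.
5. Repeat both checks with an untreated or vehicle control at each session. If fusion collapses while docking holds, find out whether the tube froze accidentally.
6. Compare any treatment with the control from the same day and batch, using inhibition = 1 − (treated efficiency / control efficiency).
7. Divide the number of events you need by the current control efficiency to find how many docked particles to record. A loss of about a quarter by two weeks calls for about a third more particles. The decline may be uneven, and a much larger one means the batch should be replaced.

These expectations rest on limited experience with Lassa pseudovirions, and other particles or cells may differ. To confirm the cause in your system, freeze a little of the new batch and compare its smoothness and fusion with the refrigerated remainder. Test any cryoprotectant the same way before relying on it.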